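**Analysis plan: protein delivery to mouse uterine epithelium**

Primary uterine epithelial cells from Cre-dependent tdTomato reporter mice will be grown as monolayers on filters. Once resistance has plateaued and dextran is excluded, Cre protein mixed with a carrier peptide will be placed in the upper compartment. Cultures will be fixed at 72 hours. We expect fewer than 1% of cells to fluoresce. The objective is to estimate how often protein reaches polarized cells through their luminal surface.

**Endpoint.** The primary outcome will be 100 × tdTomato-positive integrated cells / all integrated cells. Whole-culture and top-layer counts are unsuitable because unpolarized cells resting on an intact barrier could contribute most of the fluorescence.

**Classification.** Spacer-mounted filters stained for nuclei, ZO-1 and E-cadherin will be imaged confocally at predetermined positions, over their full depth, in 0.5 µm steps. A reader will delineate the sheet before seeing tdTomato. Each positive will then be assessed in XZ and YZ. Integration requires a shared junctional belt and a nucleus among adjacent nuclei. Cells above the belt will form a separate overlying category. Indeterminate cells will enter a sensitivity analysis only.

**Sampling.** We will target 100 integrated positives. Zero among N integrated cells will be reported with an approximate 95% upper bound of 300/N percent.

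**Interpretation.** Cells may leave the sheet after receiving Cre. We will therefore count overlying cells on unexposed filters, image at 24 and 48 hours, and screen apical washes before labeling any overlying signal artifactual. A shift from integrated to overlying or shed positives will suggest that the endpoint underestimates delivery.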